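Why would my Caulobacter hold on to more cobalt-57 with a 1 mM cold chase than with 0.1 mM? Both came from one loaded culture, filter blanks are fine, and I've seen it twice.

Most likely, the 1 mM chase is overloading the cells, since that is a heavy dose of cobalt for Caulobacter. The surplus can poison energy-dependent export, compete with the label for a saturated exporter, or both, so total export may not have fallen. Clean blanks make precipitation unlikely.

To check, run a mock chase without isotope at 0, 0.1 and 1 mM, and measure total cell cobalt by ICP-MS before and after. A steep rise at 1 mM supports overload. Falling oxygen consumption or ATP points to toxicity, while unaffected cells favor competition.

Either way, lower the chase to well below the concentration that halves your strain's growth. Try 10, 30 and 100 µM, and use the lowest that gives maximal loss, since even 0.1 mM may inhibit somewhat. If all three stress the cells, wash and resuspend in fresh medium without added cobalt, keeping the carbon source and aeration the same.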